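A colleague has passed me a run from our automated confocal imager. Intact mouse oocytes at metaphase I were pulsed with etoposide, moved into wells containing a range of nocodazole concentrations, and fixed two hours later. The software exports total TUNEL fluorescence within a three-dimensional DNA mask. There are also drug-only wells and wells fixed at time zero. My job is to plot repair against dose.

I can plot fluorescence against dose, but calling it repair assumes that breaks label equally well in every well. As the dose rises, more of these damaged oocytes will have recovered without a spindle. Their bivalents can then lose their organisation and stain less than repairing controls while still broken. Restricted enzyme access is the likely cause, though it is only inferred. Better optics cannot recover label that was never incorporated, so even a smooth curve could point the wrong way.

The control wells cannot settle this. One set lacks damage, and the other lacks the recovery period.

I will ask for matching spreads across the doses and score cruciform shape and SMC3 and SMC4 axes, since a DNA mask tells me little about either. I also need comets on undamaged, freshly damaged and recovered oocytes at each dose, because lysis removes the access problem. Then I can plot (recovered − undamaged)/(freshly damaged − undamaged) for both assays, replicate by replicate. Wherever TUNEL falls while tails persist and structure deteriorates, I will mark the point as undetected damage.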